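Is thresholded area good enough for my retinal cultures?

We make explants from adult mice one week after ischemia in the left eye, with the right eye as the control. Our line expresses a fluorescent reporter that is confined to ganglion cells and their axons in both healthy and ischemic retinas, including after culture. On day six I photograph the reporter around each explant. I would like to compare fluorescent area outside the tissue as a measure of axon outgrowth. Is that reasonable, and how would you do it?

Best answer: An area measurement includes every structure that carries the label, so it represents axons only when other cells contribute negligible signal. With βIII-tubulin staining, that condition can fail after ischemia. More Müller cells and astrocytes move out of the explant, some express that protein, and area can grow without extra axons. The solution in that case is to co-stain for GFAP and count GFAP-negative axons at a set distance.

Your reporter stays confined to ganglion cells after both injury and culture. Any migrating glia are therefore dark in the channel you measure, and your plan is reasonable.

1. Use explants of equal size from comparable retinal regions, and apply the same attachment criterion to both eyes.
2. Tile the whole outgrowth with constant illumination and exposure, avoiding saturation.
3. Rename the images so that whoever outlines the tissue does not know the side.
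4. Exclude the explant body and obvious debris, subtract background, and use a single threshold rule that preserves faint fibers in both groups.
5. Multiply the number of positive pixels outside the explant by the area of one pixel.
6. Take the mean of about five to eight attached explants for each retina, since neighboring pieces can grow very differently.
7. Calculate left minus right for every mouse. Plot those differences and give their mean and confidence interval. A paired t-test is suitable if the differences are roughly normal, with the number of mice as your sample size.

Call the outcome reporter-positive axon area. It combines the number, length and bundling of fibers, so avoid translating it into a number of regenerating cells. A positive difference would support greater axon outgrowth in the dish after ischemia, while regeneration within the optic nerve would need its own experiment.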